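When does finding little mean that little was there? In crabs, a molting hormone is stored in small patches of an organ that becomes fragile around the molt. Dissection can lose those patches, making a full store appear spent.

In red deer, skinning takes one parasitic worm's nodules with the hide and leaves most of another's on the carcass. Inspect hides alone and the second seems rare. In each case, handling removes the target before anyone measures it.

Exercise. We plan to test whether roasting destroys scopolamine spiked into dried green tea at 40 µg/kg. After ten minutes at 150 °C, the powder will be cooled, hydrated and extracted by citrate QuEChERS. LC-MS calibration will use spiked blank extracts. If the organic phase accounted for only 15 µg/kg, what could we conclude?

Solution. The calculation sets one recovered fraction against the whole input, so anything left behind gets counted as destroyed. Here the aqueous phase stands in for the torn tissue or the carcass. Added water markedly lowers the scopolamine signal even without roasting, probably because the charged alkaloid remains in it. If so, destruction would be overstated, and might not have occurred at all.

Dissection and skinning are unavoidable, whereas hydration is a choice. Extract roasted and unroasted 2.5 g portions with 20 mL of acetonitrile alone, shaking for 30 minutes before adding salts. Check absolute recovery in both materials by spiking blanks before and after extraction. Add water only if a wet comparison, judged on raw areas, supports it.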